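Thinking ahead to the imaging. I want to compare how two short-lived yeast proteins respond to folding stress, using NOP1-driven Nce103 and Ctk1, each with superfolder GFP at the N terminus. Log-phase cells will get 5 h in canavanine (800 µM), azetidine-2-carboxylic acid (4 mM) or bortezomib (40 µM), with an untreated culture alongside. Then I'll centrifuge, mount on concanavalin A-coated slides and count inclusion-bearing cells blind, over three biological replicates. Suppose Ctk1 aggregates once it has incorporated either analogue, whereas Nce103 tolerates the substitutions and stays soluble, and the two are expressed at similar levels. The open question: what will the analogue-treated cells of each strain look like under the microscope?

Imagine we end up with the wrong picture although the untreated and bortezomib cultures look fine. Neither tests what the analogues do to GFP itself. These proteins turn over quickly, so after five hours much of what we image will have been made with analogue present, tag included. A damaged tag could go dark and hide Ctk1 inclusions, or misfold and drag Nce103 into them.

How large is that effect? GFP has about ten prolines and somewhat fewer arginines, including one important for chromophore formation. Substitution is partial, though, because the analogues compete with the cell's own amino acids. If we take a rough, illustrative rate of one in ten, about a third of tags escape proline replacement entirely, and the robust superfolder scaffold should tolerate some of the other changes. Incorporation at each position is largely independent, so a fluorescent tag will often be attached to a substituted Ctk1. We would need very heavy substitution to lose the signal. Tags that fail to fold are also mostly dark, so they are a poor source of bright false Nce103 foci. Dimming is likelier than a lost contrast.

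We could also get too little incorporation, which bortezomib wouldn't reveal. These are substantial doses, so that is unlikely provided we use defined medium without competing arginine or much proline, and the strains have functional CAN1. The genotype is worth checking because some library backgrounds delete it. Slowed growth will confirm that the analogues are getting in.

With either analogue, we should therefore see one or several bright foci in many Ctk1 cells, probably often in or beside the nucleus, where Ctk1 normally resides. Nce103 cells should remain mostly diffuse through the cytoplasm and nucleus, with inclusion counts near the untreated level. Overall brightness may shift in both strains, but the count should still clearly separate them.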